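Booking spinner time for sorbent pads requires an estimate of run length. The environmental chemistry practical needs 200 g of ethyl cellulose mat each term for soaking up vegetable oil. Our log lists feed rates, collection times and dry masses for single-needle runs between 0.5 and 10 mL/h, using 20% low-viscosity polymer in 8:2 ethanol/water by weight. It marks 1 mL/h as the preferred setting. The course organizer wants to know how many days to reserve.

1. Extend the log before booking. Its preferred setting implies about a thousand hours, but it ends where spinning is worst. This solution can become stable again at 100–150 mL/h.
2. Spin downward onto a grounded collector, using a 22 G needle, 15 kV and a 20 cm gap. Use a fume hood because ethanol release is heavy, and check that the pump tolerates the back pressure.
3. Add runs at 30, 60, 100 and 150 mL/h. Persist through intermittent jetting, and accept a cone that disappears into the needle, since that accompanies recovery.
4. Collect each for ten minutes, vacuum-dry and multiply the mass by six to get hourly output. Weighing accounts for fiber lost to the walls.
5. Select the quickest reproducibly steady setting whose electron micrographs show separate, unbeaded fibers. Expect porous, more uniform microfibers that absorb more oil but make weaker pads.
6. Divide 200 g by that output. Expect roughly eight to ten spinning hours at the top rate, plus refilling and drying. Book from your own weights, because the evidence covers only one recipe and apparatus.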